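To watch DNA replication begin, fly biologists need many salivary gland nuclei to start together. They use a gene switched on by warmth. The customary 37 °C pulse gives a more scattered start than 35 °C, probably because cells recover unevenly from a heat-induced halt in gene activity. Turning up a trigger can also turn up something that opposes it.

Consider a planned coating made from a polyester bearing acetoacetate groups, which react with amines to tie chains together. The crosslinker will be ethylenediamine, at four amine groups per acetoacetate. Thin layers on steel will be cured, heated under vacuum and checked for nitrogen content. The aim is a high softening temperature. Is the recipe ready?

Once again a generous dose has gone unchallenged, though side effects can outgrow benefits as doses rise. Crosslinker stands in for warmth, and heat resistance for synchrony. The coating might soften early, with the polyester taking the blame.

The specific warning comes from chemistry. In acetoacetylated polyglycerol, excess 1,3-diaminopropane attaches by one end and apparently loops back onto its attachment site. This six-membered ring, an aminal, ties no chains together and survives vacuum heating. The glass transition, where softening begins, peaks near matched proportions and then falls, although nitrogen content looks ideal. Longer diamines give a plateau.

Ethylenediamine could close a five-membered ring, so it is suspect, though unproven. Before coating, compare glass transitions and swelling at 1.0, 1.2, 1.5, 2, 2.5 and 4 amines per acetoacetate, alongside a long diamine. If the curve peaks, work at the peak or switch to the longer molecule.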